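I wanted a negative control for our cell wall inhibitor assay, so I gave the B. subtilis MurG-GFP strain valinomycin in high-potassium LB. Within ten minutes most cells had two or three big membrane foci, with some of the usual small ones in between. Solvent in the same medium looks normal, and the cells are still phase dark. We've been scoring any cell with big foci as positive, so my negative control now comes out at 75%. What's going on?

Your foci are very likely real, and caused by depolarisation. Valinomycin carries potassium across the membrane, so in high-potassium medium it collapses the membrane potential. In B. subtilis, that clusters MreB, which probably gathers some fluid lipid domains into large patches while sparing others. MurG follows these domains, hence your big and small foci. The cells need not lyse, so they stay phase dark.

Big foci are therefore not specific for cell wall inhibition. I would make these changes:

1. Score big foci, small foci and cytosolic signal separately, at 10 and 30 minutes. Small foci persist with valinomycin, though they dwindle with time. Vancomycin abolishes them, and nisin also sends MurG into the cytosol. These patterns may not hold for other drugs or conditions, so run all three as references.
2. Use solvent as your negative, plus an antibiotic with an unrelated target, such as ciprofloxacin, after checking it at your time point.
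3. Test valinomycin and every hit with about 1 µM DiSC3(5), keeping 1% DMSO and matching the dose and timing. Depolarised cells lose their fluorescence within minutes. Check that compounds don't simply quench the dye, and confirm with GFP-MinD leaving the poles and septa.
4. Confirm wall activity independently. Overlay GFP-MreB images taken 30 seconds apart, judging only unclustered, membrane-bound MreB. It stops when wall synthesis does, but keeps moving under valinomycin. Alternatively, use PliaI induction for bacitracin-like compounds, or membrane blebbing after acetic acid and methanol fixation.

Rescore and retest your earlier positives, basing conclusions on steps 3 and 4. Foci with an intact potential make a wall target more plausible. Depolarisation doesn't exclude one, since compounds such as nisin do both, so repeat those hits at lower doses and earlier times.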